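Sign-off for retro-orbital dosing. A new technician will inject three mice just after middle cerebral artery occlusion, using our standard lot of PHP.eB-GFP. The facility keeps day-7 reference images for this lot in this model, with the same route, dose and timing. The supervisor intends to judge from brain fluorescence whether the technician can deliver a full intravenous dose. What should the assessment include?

The standard lot is sufficient. A second vector is needed when GFP is used to forecast another construct's labeling after injury: in stroke mice, intravenous GFP overstates the day-7 endothelial share for NeuroD1-GFP about fiftyfold. This assessment concerns only the operator, and compares a lot with its own record.

1. Follow the reference dose, volume and timing, so that differences can reasonably be attributed to delivery.
2. Have the supervisor note reflux or swelling, because either can signal a partial dose.
3. Collect brains on day 7 and verify the infarct, since the reference pattern depends on injury as well as injection.
4. Process and photograph matching sections under the reference conditions, so that brightness is comparable.
5. Check both hemispheres, because poor delivery reduces signal throughout the brain. Abundant green vessels around the infarct are normal for this lot.

Use GFP alone, and sign the technician off when all three brains fall within the facility's accepted range.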